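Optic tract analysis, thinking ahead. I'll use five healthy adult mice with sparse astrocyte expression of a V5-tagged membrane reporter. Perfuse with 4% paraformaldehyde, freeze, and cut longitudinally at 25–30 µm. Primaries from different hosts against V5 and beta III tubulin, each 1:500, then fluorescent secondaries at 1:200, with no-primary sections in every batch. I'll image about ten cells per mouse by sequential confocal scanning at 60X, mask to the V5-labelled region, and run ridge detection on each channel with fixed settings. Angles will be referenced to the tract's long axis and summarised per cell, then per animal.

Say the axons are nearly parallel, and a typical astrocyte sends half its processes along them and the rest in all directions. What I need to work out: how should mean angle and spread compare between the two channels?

Your geometry gives a clear starting point. The randomly directed half of the processes has no preferred angle, so it adds spread without pulling the mean away from the aligned half. The question is whether preparation could erase that pattern.

Fixation shrinks tissue, freezing can open clefts along fibres, and the detergent needed to get antibodies into myelinated tissue can make membrane labelling patchy. These could cost you fine processes or slightly exaggerate alignment. However, they would have to remove most off-axis processes to make astrocytes resemble axons, which is unlikely with ordinary sucrose cryoprotection and mild permeabilisation.

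The antibodies could also put signal where it doesn't belong, particularly an anti-mouse secondary binding endogenous IgG. Healthy, perfused tract contains little of that, and your no-primary sections would reveal it. Different hosts and sequential scanning make substantial mixing of the channels unlikely too.

Even the mask can do something besides selecting. If you traced each thin process and blanked everything outside it, you would cut the tubulin image into astrocyte-shaped strips that the detector could read as ridges. An outline of the labelled cell's territory has little boundary relative to the axon length inside, so the effect should be small. If your mask is tight, detect ridges first and apply it afterwards.

Expect both channels to have a mean near 0° to the tract axis, with a clearly larger spread for V5. Tubulin should give a narrow peak, and V5 a peak in the same place on a broad floor. Use axial statistics, doubling the angles before averaging, since 0° and 180° are equivalent. If the two halves contribute similar detected length, the V5 alignment strength will be roughly 0.5, with a circular standard deviation of roughly 35°, against a strength near 1 and perhaps 5–15° for axons.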